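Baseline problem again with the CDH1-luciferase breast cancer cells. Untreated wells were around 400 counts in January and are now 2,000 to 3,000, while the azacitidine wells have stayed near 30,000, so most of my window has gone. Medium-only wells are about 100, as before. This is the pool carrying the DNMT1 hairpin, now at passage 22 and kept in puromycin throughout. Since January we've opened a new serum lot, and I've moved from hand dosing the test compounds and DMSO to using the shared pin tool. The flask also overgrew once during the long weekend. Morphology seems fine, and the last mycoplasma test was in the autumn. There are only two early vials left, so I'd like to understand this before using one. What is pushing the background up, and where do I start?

My best bet is that prolonged DNMT1 knockdown has gradually eroded methylation, leaving part of the pool expressing the reporter. Pin tool carryover comes next and is quickest to exclude, so start there, without thawing anything.

Run one plate with undosed cells, hand-dosed fresh DMSO and pinned DMSO, keeping azacitidine wells well apart to avoid light spill.

- If only pinned wells are high, suspect carryover or contaminated source DMSO. Replace the DMSO, wash baths and blotting paper, and add azacitidine by hand.

- If undosed wells are also high, compare CDH1 promoter methylation with January DNA or the parental line. A drop supports drift, although a small expressing subpopulation could barely shift the average. Puromycin maintains the construct but does not preserve silencing.

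- Serum could also raise expression. Grow cells for a week in the old lot, or another lot, alongside the new one, and switch if background falls.

Test for mycoplasma now, as it is overdue and you want to protect the early stock. One overgrowth is a less likely explanation.

If drift remains the answer, thaw one vial, freeze at least ten within two or three passages, and limit screening cultures to about eight passages. Should the background creep back, select a low-background clone or move to an inducible hairpin.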